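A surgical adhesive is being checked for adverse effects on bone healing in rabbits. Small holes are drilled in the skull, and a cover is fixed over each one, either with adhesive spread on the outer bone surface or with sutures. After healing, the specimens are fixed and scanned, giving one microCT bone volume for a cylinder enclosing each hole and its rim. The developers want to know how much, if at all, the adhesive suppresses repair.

Start with what the scanner adds together. Its volume is V = B + O + E + D, where B is old bone and O, E and D are new bone at the outer surface, edge and dura.

Let each site supply a share s of control new bone and lose a fraction f under treatment. If old bone is unchanged and makes up a fraction b of control volume, then:

Fractional fall in V = (1 − b) × Σ(s × f).

Any site the intervention misses contributes nothing to that sum. In mouse parietal defects, the dural share is near 0.6, and a driver such as SMA-CreERT2 mostly misses it. With f = 0.5 elsewhere and b = 0.7, V falls only 6%. An adhesive applied from above could be flattered in the same way, although rabbit shares must be measured in the sutured controls.

It follows that each f must be estimated directly. Establish which sites the adhesive reaches and make them primary. On stained central sections with a fixed flanking margin, trace all three areas, using the cement line to exclude old bone. Average within rabbits, then estimate and test f = 1 − (treated mean ÷ control mean) for each site.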